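Anyone measuring binding to bacterial surface lipids would expect more compound to displace more fluorescent probe and give a brighter well. With soap-like compounds, the signal can instead peak early and decline, probably because clusters of compound and lipid trap the probe and dim it.

In protein nuclear magnetic resonance, a concentrated sample can also disappoint. Folded molecules clump, signals from their rigid cores vanish, and the protein looks unfolded. Dilution and mild detergent can restore the missing peaks. In both cases, material that associates with itself can reveal less when there is more of it.

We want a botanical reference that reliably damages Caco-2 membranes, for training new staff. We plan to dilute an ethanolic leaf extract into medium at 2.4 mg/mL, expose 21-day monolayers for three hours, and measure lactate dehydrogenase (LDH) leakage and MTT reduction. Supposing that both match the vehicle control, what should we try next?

Here too, water-shy material is being judged at a single heavy loading, where it may gather into less available forms. The extract corresponds to the clustering compound or protein, and LDH to the fading signal. Raising the dose or changing plants could therefore lose a usable reference. Borrow the spectroscopist's dilution, but leave out the detergent, which can itself damage membranes.

An ethanolic extract can give baseline LDH at a precipitating dose yet detergent-like leakage four to eight times lower, possibly because harmful constituents leave solution. MTT can stay high in those leaking cultures, so look downward first.

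1. Prepare seven twofold dilutions in ethanol, giving final doses from 2.4 to about 0.04 mg/mL at constant solvent.
2. Read cell-free mixtures at 370 nm before and after a brief, slow spin. Percentage losses that grow with dose indicate precipitation.
3. Measure LDH across the series at three hours, with vehicle and full-lysis controls.
4. Adopt a dose only if it causes leakage reproducibly.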